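Skimming, I'd have concluded that fly wing cells can't keep the protein Prickle at their junctions without the scaffold Dishevelled. Dragging the scaffold elsewhere does release it. Yet in cells genetically lacking Dishevelled, Prickle largely stays. Possibly sudden extraction breaks up complexes, while mutants have time to adjust.

My other reading concerned OGT, an enzyme that cleaves a protein and decorates it with sugars. An uncleavable site depresses decoration, probably by holding the enzyme captive, while a deleted site barely matters. The shared pattern is that putting something out of action differs from not having it.

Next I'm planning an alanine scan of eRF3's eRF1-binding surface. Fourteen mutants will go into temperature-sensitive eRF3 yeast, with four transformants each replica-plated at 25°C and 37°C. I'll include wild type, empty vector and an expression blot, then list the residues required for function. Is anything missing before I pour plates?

My supposed null also contains a sidelined protein that may still interact. OGT is the closer match: host eRF3 would be the uncleavable site, and eRF1 its captive. Mutants with a weakened grip would struggle to get any eRF1, so my list could include residues needed only for beating a rival. None of my controls would reveal that.

What's missing is a host without resident eRF3. Competition isn't proven, and not every lab sees the same bias, so I'll compare. I'll shuffle all fourteen plasmids into a deletion strain, check by a blot distinguishing the proteins that the original is lost, and score both hosts at 37°C. That includes mutants that pass, in case self-assembly with resident protein flatters them. A residue makes my list only if its mutant is defective with the resident gone.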